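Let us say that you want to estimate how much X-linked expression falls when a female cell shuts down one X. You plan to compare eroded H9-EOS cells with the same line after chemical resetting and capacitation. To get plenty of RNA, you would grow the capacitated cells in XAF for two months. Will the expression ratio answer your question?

You could end up comparing two eroded cultures and underestimating the fall. These cells lose their restored marks faster in XAF than in E8, and some seven weeks of XAF leaves them without XIST. So look at the nuclei after capacitation, at three weeks and at collection. Loss of both XIST and H3K27me3 tells you a cell is eroded. XACT cannot, because it can linger alongside them. Since you are measuring dosage, confirm silencing by nascent RNA-FISH as well. Then calculate your ratio from cells grown in E8 and collected early.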